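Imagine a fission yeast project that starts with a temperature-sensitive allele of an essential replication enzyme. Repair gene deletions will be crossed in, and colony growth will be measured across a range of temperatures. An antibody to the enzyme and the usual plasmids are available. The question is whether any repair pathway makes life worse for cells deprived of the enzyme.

Start from what makes the colonies small. If heat depletes the enzyme, growth falls once too little remains. A double mutant can then outgrow the single in at least three ways: it keeps more enzyme, it lacks a pathway that was doing harm, or it carries an unrelated bypass mutation. Colony size looks alike in all three.

The first route is known in budding yeast, where cdc9-1 cells lacking RAD14 retain ligase at restrictive temperature, even in independently constructed strains. Its cause is unsettled, and it isn't established for fission yeast. Treat it as something to check here, and let each alternative dictate a step.

1. The growth call might be wrong. Dissect fresh tetrads, grow them for three to five days at a permissive temperature such as 25°C, and retest the isolates. This verifies growth but says nothing about protein.

2. The enzyme might still be present, which is the main thing to find out. Grow wild type, the single mutant and the scored doubles to mid-log phase at 25°C. Shift them for three hours to your restrictive temperature, and separately to the temperature of rescue, since depletion at one does not guarantee it at the other. Immunoblot with a loading control, confirming that the single mutant really loses the protein. More enzyme in the double suspends the pathway claim, without revealing why it is there.

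3. Equal depletion leaves the other two routes, because blots miss bypass suppressors. A harmful pathway predicts rescue when a second member is removed, so delete one that has no job in other pathways.

4. Rescue caused by the deletion should depend on it. First try adding the gene back, backcrossing and sequencing the conditional allele. Rescue that persists after add-back and separates from the deletion points to a suppressor. Rescue that tracks the deletion and is lost on add-back points to the deletion.

The reporting rule follows. Where enzyme is retained, call the rescue associated with restored protein. Propose a pathway role when it stays depleted, the second deletion rescues and add-back reverses the rescue.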